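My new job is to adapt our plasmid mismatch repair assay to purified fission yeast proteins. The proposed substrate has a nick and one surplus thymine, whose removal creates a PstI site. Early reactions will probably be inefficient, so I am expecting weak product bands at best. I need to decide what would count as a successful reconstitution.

Weak bands alone would not convince me. PstI can break an unrepaired extra-thymine site when the insertion-bearing strand is nicked nearby. That happens in synthetic duplexes and in certain budding yeast reactions, which gives me reason to check these proteins too.

I will use a less susceptible CC mispair and digest a parallel reaction missing only polymerase. Everything else stays in, since removing the nicking proteins could conceal false product. I will record both cleavage percentages and require a clear excess over that control before calling anything repair.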